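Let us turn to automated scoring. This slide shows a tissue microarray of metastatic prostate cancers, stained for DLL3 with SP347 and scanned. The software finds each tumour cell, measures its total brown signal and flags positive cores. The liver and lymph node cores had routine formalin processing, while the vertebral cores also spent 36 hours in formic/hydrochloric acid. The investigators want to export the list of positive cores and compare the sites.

Before you export anything, ask where in the cell that brown sits. A scanner measures an artefact just as faithfully as an antigen.

Most of us expect acid only to take signal away. With SP347, however, a day or two in this mixture can also put membranous staining on cells that lack DLL3. Real expression is typically granular and cytoplasmic, and a whole-cell measurement hides the difference.

So link each core to its donor block's processing record, measure cytoplasm and membrane separately, and check the images by eye. Any of these vertebral cores with membranous-only staining becomes "indeterminate, possible decalcification artefact". It stays out of the positive list, and out of the negative list too, since true signal may have been erased. Resolve it with undecalcified tumour, preferably from the same lesion.

Can the liver cores serve as controls? No, they never met the acid. You need known negative material put through the same bath. Run that check yourselves, because the evidence comes from cell lines and gives no error rate for tissue.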